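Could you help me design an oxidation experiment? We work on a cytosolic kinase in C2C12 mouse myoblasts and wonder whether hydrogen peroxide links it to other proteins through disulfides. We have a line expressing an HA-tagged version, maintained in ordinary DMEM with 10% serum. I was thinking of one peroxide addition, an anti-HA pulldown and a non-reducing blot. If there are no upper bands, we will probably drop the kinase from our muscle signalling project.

Test it at two glucose levels before you drop it. With overexpressed p53 in HEK293T cells, a peroxide bolus gives no clear disulfide-linked complexes in ordinary 4.5 g/L DMEM, whereas low-glucose culture gives about as much as diamide. More peroxide, longer treatment and exposure in PBS all fail to recover that signal. Whether your kinase in myoblasts behaves this way is unknown, so a negative in one medium would not settle the matter.

First, split a single culture into DMEM with 4.5 g/L and 1 g/L glucose, keeping the serum the same. The adaptation time has not been worked out, so prepare an overnight set and a set grown for several days. Keep the cells subconfluent so that they don't begin differentiating.

Second, assign three dishes in each medium and set. Leave one untreated, add H2O2 to another and give the third diamide as a positive control. Treat for about 15 minutes.

Third, block free thiols with 100 mM N-ethylmaleimide in PBS for five minutes at 37 °C. Lyse in buffer containing 100 mM iodoacetamide and carry out your anti-HA pulldown.

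Fourth, divide each sample and run it with and without reductant. You want high-mass bands that vanish on reduction. Compare every peroxide lane with the untreated lane from its own medium, because a band that is equally strong in both was not induced by your addition. Record the glucose concentration with each blot.

Finally, let the pattern choose your next experiment. If only diamide gives bands, try generating peroxide continuously with glucose oxidase, which does produce p53 complexes, though less than diamide. If peroxide induces bands in both media, keep the kinase and your ordinary DMEM. If it does so only at 1 g/L, keep the kinase, do the follow-up work in low glucose and report the results from both media.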